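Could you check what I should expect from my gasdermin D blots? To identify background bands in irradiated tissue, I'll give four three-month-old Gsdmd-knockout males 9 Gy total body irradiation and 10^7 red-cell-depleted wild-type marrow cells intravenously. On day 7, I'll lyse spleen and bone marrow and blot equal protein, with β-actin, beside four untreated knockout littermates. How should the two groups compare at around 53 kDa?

I start by asking where gasdermin D could come from. Assuming a true null allele, the recipients cannot make it, however strongly radiation stimulates the pathway. The wild-type marrow can, and myeloid cells and their progenitors express it well.

My first thought is that 10^7 cells might be too few to matter, since an intact mouse has roughly 10^8 spleen cells and a few times that in its marrow. Many injected cells will also lodge in lung or liver, or die, with perhaps a tenth or two reaching the sampled tissues. But those tissues will not be intact. A dose of 9 Gy removes most host blood-forming cells and lymphocytes within days, plausibly 90% or more, while donor progenitors settle in precisely these two organs and divide repeatedly. By day 7, donor descendants should be a substantial share of the cells, and quite possibly the majority.

Then I follow the protein into the lysate. Flushing marrow collects the donor cells while leaving some host stroma behind, and the spleen will contain expanding donor colonies. Equal protein loading compensates for the organs' low cellularity, so it preserves that donor enrichment, and β-actin cannot distinguish donor from host. Some gasdermin D may be cleaved to the roughly 31 kDa fragment or lost from dying cells, but healthy regenerating cells should retain mostly full-length protein.

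So I expect a clear band near 53 kDa in the transplanted spleen and marrow, and no specific band in untreated knockouts. It would be real donor gasdermin D, and should not be read as radiation-induced background or induction in the host. To identify background bands, I would give the irradiated knockouts Gsdmd-knockout marrow instead and run a wild-type lysate as a positive control. Any bands persisting in those fully knockout tissues could then be treated as nonspecific.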